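A tall, sharp spectral peak looks like a faithful recording. In mice with degenerating retinas, it can be the anaesthetic's doing. Urethane slows and sharpens the retina's spontaneous rhythm, for reasons unknown, so filters designed from those recordings are mistuned.

Bacterial physiologists face something similar when they add unlabelled metal to follow a radioactive metal's exit. Too much can slow the label's departure, possibly by inhibiting cells or diluting the tracer within. Each procedure changes the living quantity that it was meant to reveal.

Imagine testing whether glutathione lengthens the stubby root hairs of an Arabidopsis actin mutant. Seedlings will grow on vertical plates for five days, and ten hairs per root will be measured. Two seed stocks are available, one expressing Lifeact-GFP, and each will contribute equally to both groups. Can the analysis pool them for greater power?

Here the possible intruder is Lifeact, a fluorescent tag that grips the filaments guiding growth. It seems able to partly repair a fission yeast mutant's shape, though whether it does so in plants needs testing. If so, pooling would dilute glutathione's effect, perhaps into insignificance.

Unlike anaesthesia, the tag is easily omitted. Analyse the stocks separately, alongside matching wild types, comparing untreated lengths and then the gain from glutathione. If either differs, trust the untagged plants. Should those also show nothing, try knocking out a glutathione-degrading enzyme, with untreated double mutants for comparison. Rescue appearing then would suggest that the intact molecule matters, beyond its value as food.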